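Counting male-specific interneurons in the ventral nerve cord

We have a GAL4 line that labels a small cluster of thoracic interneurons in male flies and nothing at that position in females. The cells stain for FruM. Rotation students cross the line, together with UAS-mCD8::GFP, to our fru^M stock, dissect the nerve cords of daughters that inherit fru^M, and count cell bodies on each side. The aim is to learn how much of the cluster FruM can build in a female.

These daughters have a wild-type allele opposite fru^M. In the brain's Tk-GAL4 cluster, that combination gives incomplete specification, whereas fru^M over the fru^4-40 deficiency gives the male number. The simple cross could therefore understate what FruM builds. The effect is established for only that class, so test it in the cord.

1. Put fru^4-40 into the reporter stock first, recombining any third-chromosome transgenes with it, because fru is on that chromosome.
2. Cross to fru^M and judge sufficiency from fru^M/fru^4-40 daughters. Score fru^M/+ daughters separately, since having one FruM-producing copy each does not make them equivalent.
3. Include +/+, +/fru^4-40 and fru^M/fru^4-40 males to reveal effects of the alleles, and females without fru^M as the baseline.
4. Avoid restricting the label with fru^FLP, because this hypomorphic knock-in alters the genotype under test.
5. Count each side, noting faint cells, and compare genotypes by ANOVA with Tukey's test. Trace projections to confirm identity.
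6. Consider doublesex if the shortfall persists over the deficiency. Recovery there points to the allele combination.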